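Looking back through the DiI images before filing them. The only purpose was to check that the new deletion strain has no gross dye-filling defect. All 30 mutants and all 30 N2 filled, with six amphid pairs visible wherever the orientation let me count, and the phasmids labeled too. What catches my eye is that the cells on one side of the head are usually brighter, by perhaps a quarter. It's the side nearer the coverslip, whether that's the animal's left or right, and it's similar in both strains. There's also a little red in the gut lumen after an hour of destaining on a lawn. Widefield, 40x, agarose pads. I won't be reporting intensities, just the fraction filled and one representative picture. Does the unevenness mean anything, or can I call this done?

You can call it done. Brightness that follows the coverslip, whichever side of the animal that is, is an optical effect: light traveling to and from the deeper cells passes through more tissue and is scattered and blurred. The red in the gut is swallowed dye, and a little commonly remains after an hour.

Report that 30 of 30 animals filled in each strain, with no gross amphid or phasmid dye-filling defect. Choose a typical animal with the near side in focus for the picture, and file the rest.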